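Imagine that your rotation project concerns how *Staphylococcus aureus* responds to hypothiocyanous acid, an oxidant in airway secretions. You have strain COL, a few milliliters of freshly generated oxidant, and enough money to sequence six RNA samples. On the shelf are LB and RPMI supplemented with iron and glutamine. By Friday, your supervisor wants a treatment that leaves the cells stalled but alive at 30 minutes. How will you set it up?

Nearly everyone reaches for RPMI, reasoning that it has little reduced thiol to soak up the oxidant. Yet you can add 250 µM there and see almost no delay, and your dilute stock may not take you much higher. Start in LB. There, about 135 µM buys you an hour's pause and 250 µM about two, followed by normal growth. We don't know whether the difference lies in the medium's chemistry or the cells' physiology.

Measure your enzyme-free stock by bleaching of 2-nitro-5-thiobenzoate. Split three independent LB cultures at OD540 0.5, add 0, 95, 135, 175 and 250 µM in equal volumes, and watch them for four hours. You will probably settle on 175 µM. Before paying for sequencing, check that viable counts at harvest have not dropped below their starting values and that the reductase gene *merA* is strongly induced.

This ranking rests on one strain and one oxidant. If your supervisor wants RPMI, first try your highest dose in both media from the same batch. A pause in LB alone implicates the medium.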